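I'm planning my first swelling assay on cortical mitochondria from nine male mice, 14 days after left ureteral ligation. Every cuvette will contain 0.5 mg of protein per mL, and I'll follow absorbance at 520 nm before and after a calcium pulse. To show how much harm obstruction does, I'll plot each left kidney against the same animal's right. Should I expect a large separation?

Most people would worry about poor yield from the thinned cortex, but your fixed protein concentration keeps yield alone from setting the absorbance. I'd look instead at whether your standard of comparison escapes the treatment. If a manipulation pushes sample and standard the same way, much of its effect vanishes from the result. Spray researchers meet this when they divide a droplet's spread by its size before impact: surfactant can improve spreading, but can also inflate pipetted droplets with bubbles, so the gain disappears from the score.

Your standard is a kidney doing extra work in an injured mouse. At two weeks its mitochondria can be substantially impaired too, with starting absorbance not much above half the healthy level. So expect a modest gap, possibly a nonsignificant one, which you could easily misread as little harm when both sides are affected.

To measure that harm, add mice given a sham operation on the same schedule. Prepare sham, right and obstructed kidneys together, and give confidence intervals for all three comparisons, pairing the kidneys that share a mouse. Show absolute absorbance as well as (initial − final)/initial, since already swollen mitochondria may respond little to calcium. Purity also affects scattering, so include EGTA and cyclosporin A controls before attributing any drop below sham to permeability transition.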